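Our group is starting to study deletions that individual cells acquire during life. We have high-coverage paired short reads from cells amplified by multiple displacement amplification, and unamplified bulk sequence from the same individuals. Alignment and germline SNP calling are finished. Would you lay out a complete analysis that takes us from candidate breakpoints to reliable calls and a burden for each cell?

Even a genuine deletion often has an apparently intact read on its haplotype, produced by mapping or clipping error. Treating every such read as proof of a chimera loses close to a third of true deletions. Steps 2 and 5 therefore matter most.

1. Assemble a consensus of the clipped bases at each breakpoint. A read supports the deletion if it matches at over 70% identity and is either clipped within 3 bp or unclipped but mismatching the reference. Include flanking pairs whose inserts exceed the mean by over three standard deviations.

2. Phase candidates to heterozygous SNPs, requiring at least two supporting reads. The better-supported allele defines the deletion haplotype. **At each linked SNP, allow it one non-supporting read at most, and allow the other haplotype no supporting reads.**

3. Reject candidates when over 40% of supporting pairs are inverted or internal heterozygous SNPs average over 10% minor allele fraction.

4. Remove those that bulk shows to be germline or cannot assess.

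5. Control the remaining artifacts separately in each cell. Compute T(c) as the candidate count at support c over the number of positions with c phaseable reads. Fit T(c) = k1 + E(c), where k1 is the constant true rate and E(c) = k2·exp(−k3(c−2)) describes errors, with no negative parameters. Retain calls meeting the smallest threshold for which ΣE(c)/ΣT(c), summed from there upward, is under 0.1. Exclude cells if fitting fails or the rate does not fall.

6. Scale k1 to the genome for burden, because raw counts cover only the phaseable quarter or so.

Measure recovery of known, phaseable germline heterozygous deletions at tolerances of zero and one, repeating this whenever depth or chemistry changes. Assess precision in a related clone's unamplified DNA if possible, as resequencing amplified material reproduces early chimeras.

The evidence mainly concerns deletions under 100 bp at around 45×. Regard kilobase calls as tentative, particularly with junction homology, and inspect them for reduced depth and lost heterozygosity.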